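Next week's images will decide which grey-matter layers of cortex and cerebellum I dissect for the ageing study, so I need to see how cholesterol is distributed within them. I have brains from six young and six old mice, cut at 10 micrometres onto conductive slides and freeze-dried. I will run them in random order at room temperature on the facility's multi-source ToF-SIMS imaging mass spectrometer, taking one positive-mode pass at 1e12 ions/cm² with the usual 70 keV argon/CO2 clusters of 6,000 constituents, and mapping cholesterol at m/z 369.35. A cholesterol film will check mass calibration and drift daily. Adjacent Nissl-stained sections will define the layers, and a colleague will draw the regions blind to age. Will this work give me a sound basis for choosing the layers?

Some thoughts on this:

The beam erodes the tissue as it measures, so we should first work out how deep we are looking. A dose of 1e12 ions/cm² is one impact per 100 square nanometres. If each removes a few hundred cubic nanometres, we sample only a few nanometres of a 10 micrometre section. At about 12 eV per constituent, accumulated damage should be modest, but everything depends on that thin skin representing the tissue beneath.

That makes temperature important. Cholesterol is mobile in dried brain sections at room temperature under vacuum, and it migrates to the surface, where it can crystallise, especially over white matter. Our single pass would largely read this redistributed material. Contrast between layers could then reflect myelinated fibre content and time in the chamber as much as local concentration. Random order spreads out the timing effect, but myelin changes with age, so migration could itself differ between groups. Sputtering the surface away would not restore the original distribution.

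The surrounding tissue also influences ionisation. The ion at 369.35 is protonated cholesterol minus water, and its yield depends on neighbouring molecules competing for protons. Argon/CO2 clusters bring no protons of their own, so grey matter could look nearly empty despite containing plenty of cholesterol. Water, whether retained as ice or delivered by the beam, helps protonation. A pure cholesterol film would reveal neither this suppression nor migration.

Nissl processing can shrink the adjacent sections, but tissue outlines should let us register the major layers adequately.

As planned, then, the images carry a substantial risk of pointing us to the wrong layers. Migration is very likely, although how much it would reorder them is uncertain. We should cut fresh sections and analyse them frozen-hydrated, keeping them cold throughout and using water clusters if the facility has them. Before committing to the dissection, we should confirm the ranking of a few contrasting layers by extracting and measuring their cholesterol, even if that delays next week's decision.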